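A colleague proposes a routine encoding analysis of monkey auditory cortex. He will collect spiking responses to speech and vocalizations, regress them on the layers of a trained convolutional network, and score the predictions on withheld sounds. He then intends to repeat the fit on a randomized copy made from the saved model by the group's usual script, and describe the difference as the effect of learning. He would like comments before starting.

The regression is fine, but he should read that script. If it shuffles the saved weights, his effect of learning may be too large. Shuffled weights give poorer predictions than re-initialized weights, and far poorer ones for vocalizations, when a ResNet50 with cochleagram input predicts squirrel monkey multi-unit activity. With another architecture or species, this is a risk to check by running both controls.

The reason for the penalty is less certain than the penalty itself. Large trained weights in new positions may saturate units and discard information about the sound. Alternatively, the learned biases and normalization statistics may be mismatched to their new inputs. Neither explanation has been established, and a gap between the two controls would not distinguish them. The advice is the same under either, since full re-initialization avoids both.

He should generate several seeds of the architecture at its defaults, loading no trained weights, biases or normalization statistics. He should keep his preprocessing and regression, add a strong cochleagram baseline, and report learning's effect as trained minus re-initialized performance.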